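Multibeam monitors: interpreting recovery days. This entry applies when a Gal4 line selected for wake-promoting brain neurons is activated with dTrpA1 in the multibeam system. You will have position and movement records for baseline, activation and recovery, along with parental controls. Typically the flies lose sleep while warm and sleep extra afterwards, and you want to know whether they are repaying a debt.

Most people first compare recovery sleep with parental controls, but that cannot reveal whether ventral nerve cord cells cause the later change.

1. Repeat with and without tsh-Gal80, including matched controls, to subtract cord expression.
2. Image brain and cord, because the target must stay labelled while cord signal disappears.
3. Calculate experimental minus control change from baseline for each phase, since each may depend on different cells.
4. Test whether Gal80 alters each effect. Comparable sleep loss without extra recovery sleep implicates tsh-expressing cells, so do not assume simple repayment.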